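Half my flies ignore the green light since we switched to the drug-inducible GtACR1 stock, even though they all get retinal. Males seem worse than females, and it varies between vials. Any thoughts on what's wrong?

My best bet is uneven dosing of the inducer, which I assume is RU486 with a GeneSwitch driver. Males eat much less than mated females, so they get less drug and less retinal, and RU486 dissolves poorly enough to vary between vials.

Make one batch of food with 200 µM RU486 from an ethanol stock and 0.5 to 1 mM all-trans retinal, stirring both in thoroughly once it has cooled below about 60°C. Feed age-matched adults for three to five days in the dark, at equal density, with fresh vials every two days. Leave out live yeast, which they will eat instead. If males lag, try 500 µM RU486.

Also check whether the driver or GtACR1 is segregating over a balancer, since that could leave half your cross unresponsive. If the nonresponders carry balancer markers, select against them or rebuild the stock. An X-linked transgene brought in through the father would miss sons entirely.

The quickest test is to compare the channel's fluorescent tag, if it has one, in responders and nonresponders. Dim flies that recover on the new food were underdosed, while persistently blank ones suggest genotype. If both groups are equally bright, try fresh retinal and more light. Include ethanol-only controls, because GeneSwitch can leak, and if induction stays patchy, switch to your original GAL4 with temperature-sensitive GAL80.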